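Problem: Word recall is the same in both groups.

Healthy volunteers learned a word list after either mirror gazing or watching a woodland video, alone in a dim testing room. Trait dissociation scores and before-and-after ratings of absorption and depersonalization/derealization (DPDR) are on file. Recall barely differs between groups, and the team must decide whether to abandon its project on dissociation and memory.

Likely cause: Both groups may have been dissociating while they learned. Under these conditions, a woodland video can increase DPDR in anyone with average or high trait dissociation, narrowing the contrast on which the memory test depends.

Check: Fit DPDR to condition × time × trait, allowing for repeated ratings. Extract the video group's own change at low, mean and high trait values. If it increased, equal recall cannot show that dissociation spares memory.

Fix: Rerun before abandoning the project.

1. Assign controls a neutral factual article that shares no target words with the list. Match the room, lighting and exposure time.
2. Obtain trait scores on a different day.
3. Start a short memory task immediately, as detachment can wear off in about ten minutes.
4. Collect DPDR and absorption at baseline, after exposure and after recall.

Confirm: Readers should show little DPDR change, although their absorption may grow. Reading is only lightly tested as a control, so repeat the check on the new group before interpreting recall.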